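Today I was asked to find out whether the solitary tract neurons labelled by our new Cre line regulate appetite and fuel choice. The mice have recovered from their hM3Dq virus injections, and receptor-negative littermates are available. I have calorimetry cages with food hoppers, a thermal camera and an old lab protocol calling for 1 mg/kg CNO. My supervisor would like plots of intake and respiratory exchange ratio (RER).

Choosing the dose matters most. The old protocol could activate these cells strongly enough to send the mice towards torpor, when they would cool, barely eat and run on fat. That would look just like the answer we hope for. Neither the littermates nor perfect targeting would expose it, because the correct neurons would be responsible.

1. I will allow three days of cage acclimation and record three baseline days. I will log room temperature, since housing below thermoneutrality favours torpor.
2. I will test vehicle against 0.03, 0.1, 0.3 and 1 mg/kg CNO, imaging body temperature before dosing and 2 and 24 hours later.
3. Using gas exchange in ml/h, I will calculate RER as VCO2/VO2, expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). A greater share of fat need not mean a greater amount.
4. I will read the traces hour by hour. Expenditure may recover within a couple of hours while RER stays down much longer.
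5. I will do the feeding experiments at the lowest effective dose that leaves both expenditure and temperature unchanged, and present stronger doses separately. About 0.03 mg/kg is plausible, but that guidance rests on one population in male mice at 22 °C, so our own series decides.
6. Because eating less lowers RER anyway, I will remove food an hour before a daytime injection and look for a fall below the vehicle plateau. Slower gastric emptying could still contribute.
7. Before writing "satiety", I will test conditioned taste avoidance, since a warm mouse can still feel sick.

If every effective dose also cools the animals and reduces expenditure, I will report all these effects together. I would call the state torpor-like, as these measurements cannot prove torpor.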